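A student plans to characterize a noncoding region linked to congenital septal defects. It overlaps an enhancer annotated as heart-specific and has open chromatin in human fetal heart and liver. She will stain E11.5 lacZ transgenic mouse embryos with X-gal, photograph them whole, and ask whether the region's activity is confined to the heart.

1. Why isn't a blue heart plus the annotation enough?

Some similarly annotated enhancers with open liver chromatin also stain liver, going by expert assessment and individual embryo images that lack quantification.

2. What should she do?

She should rescore coded embryos specifically for liver, then section a few apparent negatives alongside liver-positive and stained nontransgenic controls.

3. How should she decide?

Reporter-specific liver stain rules out "confined to the heart". If only sections show it, her negative calls need sections. If both methods agree, she should keep using whole mounts, always inspecting the liver.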